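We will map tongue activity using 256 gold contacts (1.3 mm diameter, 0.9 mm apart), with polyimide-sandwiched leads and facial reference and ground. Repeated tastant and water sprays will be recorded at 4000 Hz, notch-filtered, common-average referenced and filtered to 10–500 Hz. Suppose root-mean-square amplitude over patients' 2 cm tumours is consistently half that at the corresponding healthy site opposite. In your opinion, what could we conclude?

The obvious reading is that the tumour surface shows less electrical activity than healthy tongue, as expected where tumour replaces or displaces excitable tissue.

Coupling between the closely packed leads could undermine the map if it mixed signals over distances comparable to the lesion. However, the contacts are 2.2 mm apart centre to centre, so a 2 cm tumour spans about nine of them. Stray capacitance of roughly 10 pF between insulated leads presents about 30 megohms at 500 Hz, against perhaps tens of kilohms for a wet contact, implying leakage well below 1%. Such mixing would also soften the boundary and reduce contrast, so it would not create a twofold deficit.

The reading therefore holds. You can conclude that surface activity at 10–500 Hz is about halved over these tumours relative to each patient's opposite side, and that the array detects this regional difference. That band largely reflects muscle activity, with any taste-related component assessed from your tastant-versus-water comparison.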